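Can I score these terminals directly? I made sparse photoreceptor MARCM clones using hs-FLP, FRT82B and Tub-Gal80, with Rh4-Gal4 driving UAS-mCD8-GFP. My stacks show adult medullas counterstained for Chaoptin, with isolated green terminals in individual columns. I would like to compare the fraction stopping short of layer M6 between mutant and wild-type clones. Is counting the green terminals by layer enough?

Counting every green projection as clonal is standard, but it can mislead in larval GMR-Gal4 preparations, where Bolwig's nerve is expected to glow despite Tub-Gal80. You are scoring adults with Rh4-Gal4, which labels a subset of R7 cells, so that larval bundle does not contribute to your counts.

Go ahead as planned. Locate M6 using the counterstain, divide the green terminals ending short of it by all green terminals scored in each animal, and compare mutant with wild-type clones. There is no bundle to subtract.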